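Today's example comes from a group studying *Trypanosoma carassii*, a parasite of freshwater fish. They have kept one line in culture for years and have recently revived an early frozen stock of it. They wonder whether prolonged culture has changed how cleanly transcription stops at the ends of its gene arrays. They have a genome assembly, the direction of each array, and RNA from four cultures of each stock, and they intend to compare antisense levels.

The antisense you measure depends on which RNA your library captures. In bloodstream *T. brucei*, removing rRNA leaves one to two orders of magnitude more baseline antisense than selecting poly(A) tails, even though sense coverage is similar. Depletion exposes the widespread increase caused by losing H4v, which selection largely misses. Selection exposes the local peaks caused by losing base J, which depletion largely misses.

Dilution probably explains the missing peaks. If a share f of the signal increases k-fold, you observe 1 + f(k − 1). Quadruple a 3% share and you see only 1.09-fold, at any sequencing depth. We cannot assume that a fish trypanosome behaves identically, but neither can we trust a single preparation to show that nothing has changed.

So the essential move happens at the bench. Divide all eight RNAs in two. Make a stranded oligo(dT) library from one portion and a stranded, random-primed, rRNA-depleted library from the other.

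Next, walk along each chromosome in 1 kb steps, counting each strand in 5 kb windows, or larger ones where coverage is thin. Let each array's direction define antisense, and remember that running into a neighbor facing the same way produces sense reads.

Convert to reads per million mapped reads, then divide the long-cultured stock by the early stock, keeping the preparations apart. Avoid total antisense and array interiors as denominators, since a uniform rise would divide itself away.

Now lay those ratios over the array boundaries. Ask whether there are peaks near the ends and, separately, whether entire arrays have risen. Make sure sense coverage is stable, and compare the early stock's two libraries to find this species' background. J-null and H4v-null controls would help, but may be unavailable here, which makes a negative result less certain.

Report what each fraction shows. Both reflect accumulated RNA, so attributing a difference to termination itself will take a nascent RNA experiment.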